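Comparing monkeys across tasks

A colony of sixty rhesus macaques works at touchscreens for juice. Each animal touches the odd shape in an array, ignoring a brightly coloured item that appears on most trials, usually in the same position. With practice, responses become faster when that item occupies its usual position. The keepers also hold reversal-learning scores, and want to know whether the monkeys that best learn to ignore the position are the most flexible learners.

An animal that is strongly captured by distractors has more to suppress, so its suppression score partly measures distractibility. A simple correlation with reversal learning could reflect that alone.

Trials without the coloured item provide the check. From mean correct response times, calculate suppression, S, as rare position minus usual position, and capture, C, as rare position minus distractor absent. Use separate rare-position trials for each, because shared noise inflates their correlation. With reversal performance as Y, report the raw correlation and this partial correlation, both with intervals:

(rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

A few extreme animals can also make S look dependable. Plot odd-trial against even-trial scores, and flag squared robust distances above 13.8 using the minimum covariance determinant. Estimate split-half reliability and both correlations with and without those animals.

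Credit learning only if the association survives adjustment and exclusion, remembering that noisy capture scores leave some confounding. The evidence comes mainly from one human task, so examine both problems in your own colony.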